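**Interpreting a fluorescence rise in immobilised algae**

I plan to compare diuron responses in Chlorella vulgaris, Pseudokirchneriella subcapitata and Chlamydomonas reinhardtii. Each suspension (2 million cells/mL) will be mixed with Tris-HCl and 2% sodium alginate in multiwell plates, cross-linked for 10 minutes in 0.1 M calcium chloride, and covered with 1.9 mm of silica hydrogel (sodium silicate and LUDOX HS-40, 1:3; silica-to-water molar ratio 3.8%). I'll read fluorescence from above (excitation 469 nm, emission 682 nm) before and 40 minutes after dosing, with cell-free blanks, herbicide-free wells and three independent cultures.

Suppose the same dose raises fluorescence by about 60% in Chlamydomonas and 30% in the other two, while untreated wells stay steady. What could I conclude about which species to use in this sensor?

Let's follow the signal from the cell outwards. Diuron blocks electron transfer out of photosystem II, so more of the absorbed light is re-emitted as fluorescence. A rise at 682 nm is what we expect, and the steady untreated wells argue against drift or encapsulation stress as its cause.

Now we draw the silica above the cells. Could scattering distort the comparison? It will cost us some light in both directions, but LUDOX particles are far smaller than these wavelengths, and the layer is thin and the same for every species. We also compare each well with itself. If we lose a fifth of the signal, a rise from 100 to 160 becomes 80 to 128, which is still 60%. To turn 60% into 30%, stray light would have to equal the algal baseline in just two species, and our cell-free blanks would expose a background that large and let us subtract it.

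Next we ask whether equal cell counts make a fair comparison. Chlamydomonas cells are larger and generally carry more chlorophyll, but extra brightness also divides out of a percentage. Species can still differ in how far their fluorescence can rise, so a doubled response needn't mean that diuron binds twice as tightly or is twice as toxic. For a sensor, however, that larger swing is useful whatever its origin.

So we can reasonably choose Chlamydomonas, since it gives about twice the relative response at this dose after 40 minutes in this matrix, and silica scattering doesn't explain the advantage. Our next step is a diuron dilution series with that species to establish the detection limit and working range.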